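A little dichloromethane dissolves in any water shaken with it. That probably explains why blood extracts, washed with this solvent to remove a protective reagent, read low in an enzyme assay for oxidised glutathione: lingering solvent would slow the enzyme. A step that removes one nuisance can thus introduce another.

**Worked case**

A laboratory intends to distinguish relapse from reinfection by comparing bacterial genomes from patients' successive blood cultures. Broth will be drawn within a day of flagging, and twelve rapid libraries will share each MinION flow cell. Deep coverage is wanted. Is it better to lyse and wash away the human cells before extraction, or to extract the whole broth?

The first route places a purification just before a vulnerable measurement, where anything it leaves behind can reduce the signal. Depletion stands in for the solvent wash, and the pores for the enzyme. Depleted DNA can kill pores rapidly, probably because of contaminants, leaving genomes too thinly covered to compare.

The glutathione assay needs its wash, but this step can simply be dropped, so choose whole broth. With human sequence at only 30–40%, removing it all would multiply useful output by about 1.6. Start an inhibitor-removal kit directly on 1–1.5 mL, without a preliminary spin. Extracts with A260/230 under 2.2 need a 1.8× bead cleanup and a second reading before pooling. Human reads are then removed during analysis.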